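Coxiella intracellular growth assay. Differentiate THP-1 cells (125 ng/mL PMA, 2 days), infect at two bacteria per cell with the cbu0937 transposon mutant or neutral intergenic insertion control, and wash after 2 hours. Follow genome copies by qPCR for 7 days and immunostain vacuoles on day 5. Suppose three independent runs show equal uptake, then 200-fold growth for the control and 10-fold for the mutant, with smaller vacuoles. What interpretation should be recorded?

I first wonder what PMA does besides making the THP-1 cells adhere. At 125 ng/mL it also activates them, which could make them harsher hosts for a mutant with an altered envelope. But both strains meet the same cells, and 200-fold growth of the control shows that these are permissive. Any extra sensitivity of the mutant would be a real phenotype in this host model, so PMA limits how far I generalize without undermining the comparison.

Next I consider the wash and the qPCR. Washing leaves some surface-bound bacteria, and qPCR counts dead genomes, so equal uptake need not mean equal viable uptake. To explain the whole gap, though, the mutant inoculum would need roughly twentyfold lower viability in all three runs. That is unlikely for comparably prepared stocks, and fewer live founders would mainly give fewer vacuoles, whereas these are smaller. Leftover extracellular Coxiella will not grow in ordinary tissue culture medium. Losing host cells during handling would need to be similarly drastic and specific to the mutant, and it would not readily explain the vacuole size either.

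Then there is the transposon itself. The intergenic control accounts for carrying the cassette and expressing its markers. It does not cover effects on neighbouring genes or a second mutation, but nothing here points to either, and these bear on the gene assignment without making the defect doubtful.

I would record that the cbu0937 insertion mutant is taken up normally but has a marked intracellular replication defect in PMA-differentiated THP-1 cells, with about twentyfold less genome expansion over 7 days, or roughly 3.3 doublings against 7.6, and smaller vacuoles. This supports a role for cbu0937 in efficient intracellular growth. Complementation would confirm the gene assignment, and an axenic growth curve would show whether the defect is specific to life inside cells.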